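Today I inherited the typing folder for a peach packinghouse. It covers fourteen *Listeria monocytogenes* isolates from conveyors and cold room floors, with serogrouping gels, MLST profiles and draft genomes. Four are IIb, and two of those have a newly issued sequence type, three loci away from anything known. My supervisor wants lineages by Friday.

A IIb pattern arises from the marker ORF2819, which lineage I shares with some lineage III strains. Since lineage III can be plentiful where fruit is packed, my gels cannot settle those two unfamiliar isolates. I'll call core-genome MLST alleles, add references for all four lineages, and make a neighbor-joining tree from the allele differences. Clear clustering will decide the lineage, and the PCR pattern gets its own column. They could still be lineage I, but until the tree is done I'm marking them "unconfirmed, I or III possible."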